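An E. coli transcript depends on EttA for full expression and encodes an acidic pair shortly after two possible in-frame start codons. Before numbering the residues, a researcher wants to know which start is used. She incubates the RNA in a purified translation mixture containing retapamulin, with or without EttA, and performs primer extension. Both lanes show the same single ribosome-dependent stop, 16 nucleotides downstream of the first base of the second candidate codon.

The interpretation follows from how a band forms. Reverse transcriptase stops at the leading edge of a bound ribosome, so the signal at a position is roughly proportional to the number of ribosomes arriving there multiplied by the fraction still present during primer extension.

During elongation, an acidic nascent peptide can make that fraction very small, probably by causing drop-off. Matching lanes with and without EttA can then conceal a real site of action. Finding such a site calls for EttA-EQ2, which cannot hydrolyse ATP and captures the ribosome, run beside buffer and active factor on native and neutralised templates.

These reactions, however, contain retapamulin, which holds ribosomes at initiation. No acidic peptide is made, so it cannot destabilise the complex being measured, and the usual geometry answers the question:

P-site position ≈ toeprint position − 15 to 16 nucleotides.

Counting back along the sequencing ladder lands on the second candidate. She should take it as the start used under these conditions and number the residues from there. Where EttA acts during elongation remains a separate question.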